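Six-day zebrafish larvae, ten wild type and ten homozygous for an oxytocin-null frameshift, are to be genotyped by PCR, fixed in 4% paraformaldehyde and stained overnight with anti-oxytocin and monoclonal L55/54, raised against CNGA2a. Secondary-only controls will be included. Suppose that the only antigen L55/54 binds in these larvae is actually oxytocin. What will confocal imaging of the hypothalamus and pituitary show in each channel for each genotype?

Let's follow the antigen. If L55/54 binds only oxytocin, both channels report the same product, whatever the antibody was raised against. Could the antibodies compete? Roughly, a few dozen neurons hold femtomoles of peptide, while the staining solution holds picomoles of antibody, so neither should run out. Overlapping epitopes might dim one channel, but densely packed vesicles should leave sites for both.

Could the mutants lose the neurons themselves? We would need nearly all of them to vanish to explain blank staining that way. Their specification doesn't depend on making oxytocin, so that is unlikely, and under our supposition surviving cells would be unstained anyway. Any maternal peptide should be negligible after six days.

We might also see anti-oxytocin cross-react with the closely related vasotocin, but a reasonably specific antibody would leave only faint residual labelling, confined to that channel.

So in wild types we expect both channels to overlap in preoptic hypothalamic cell bodies, their axons and their terminals in the neurohypophysis. In homozygous mutants, both signals should disappear from hypothalamus and pituitary, falling to about the secondary-only background, even though the CNGA2a gene is intact.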